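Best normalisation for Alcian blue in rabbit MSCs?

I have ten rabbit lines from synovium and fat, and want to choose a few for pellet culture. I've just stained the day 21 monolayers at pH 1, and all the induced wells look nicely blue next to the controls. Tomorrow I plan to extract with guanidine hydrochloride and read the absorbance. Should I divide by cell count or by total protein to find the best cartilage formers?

**Accepted answer**

Hold off extracting, because neither denominator distinguishes dye in cells from dye in matrix. Weak cartilage formers can become just as blue as strong ones through intracellular staining, which your controls may lack because it comes with induction.

Blind the wells and take brightfield/phase pairs at 10× and 20×. Blue cell shapes separated by clear gaps mean intracellular stain. Blue bridging those gaps means extracellular matrix, and only that counts. Tag fields as either of these, mixed or unstained. Set clumps aside as unresolved unless they have a fringe of matrix.

Then calculate:

Score = fraction of induced fields with matrix − fraction of control fields with matrix.

Choose among lines that score reproducibly above zero, treating differences within replicate noise as ties. If the blue proves overwhelmingly extracellular in all ten, go ahead and extract.

The score is unvalidated, and the underlying observations are few and equine. Verify your pellets on day 28 with safranin O and collagen II immunostaining, check for collagen I and mineral, and pellet one reject for comparison.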